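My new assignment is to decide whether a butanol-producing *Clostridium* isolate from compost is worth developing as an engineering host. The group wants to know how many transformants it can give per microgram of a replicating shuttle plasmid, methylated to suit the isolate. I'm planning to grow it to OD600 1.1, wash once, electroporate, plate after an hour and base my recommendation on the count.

A low count could make me reject a usable host. In *C. acetobutylicum* ATCC 824, changing the preparation and recovery raises yield about 3,000-fold, but labs get differing results, and I'll have to find out whether this isolate responds. Beside my planned batch, I'll run one with all four changes: harvest at OD600 0.2–0.25, two cold anaerobic washes, 10% (w/v) DMSO and at least four hours of recovery. Using the same DNA, I'll compare colonies ÷ (µg × fraction plated), confirm any clear improvement with fresh cells, and judge the isolate on the better procedure.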